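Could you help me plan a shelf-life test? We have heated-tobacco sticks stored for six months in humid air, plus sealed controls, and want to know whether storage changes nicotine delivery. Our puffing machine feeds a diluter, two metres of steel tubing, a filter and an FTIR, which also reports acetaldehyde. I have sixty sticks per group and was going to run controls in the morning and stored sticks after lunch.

Break that schedule into short runs, each with clean, shorter tubing and a fresh filter. Otherwise, accumulating deposits may soak up progressively more nicotine, and your afternoon sticks would look degraded even if storage did nothing. Steady cigarette readings would not exclude this.

First, pilot ten or more sticks from each group, starting clean and diluting enough to maintain filter flow without losing nicotine's tail. Calculate yield as total diluted flow times the integral of background-corrected mass concentration, at the same temperature and pressure. Plot that alongside how long nicotine peaks after acetaldehyde.

Keep the first stick and its successors until just before the delay lengthens or yield declines. Budget for three or four per run, but let the pilot decide, since the effect has not been widely characterised. Never discard those sticks as conditioning.

Then alternate groups between cleaned runs and compare the run means, reporting their spread and your cutoff. Verify that cleaning brings the signal back, test carryover with air puffs, and confirm both groups by pad collection and chromatography.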